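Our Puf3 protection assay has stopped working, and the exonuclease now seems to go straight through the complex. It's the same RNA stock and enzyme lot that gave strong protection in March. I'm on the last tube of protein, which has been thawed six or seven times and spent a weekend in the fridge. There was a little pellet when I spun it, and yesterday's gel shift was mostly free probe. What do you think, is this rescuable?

That tube is probably finished, but the assay should recover with fresh protein. The pellet and mostly free probe both suggest that Puf3 has lost activity through thawing and storage, leaving little complex to block the enzyme.

1. Start a new prep now, since that's the dependable fix.
2. Meanwhile, spin the remainder at top speed for 10 minutes at 4 °C, measure the supernatant concentration, and check for proteolysis by SDS-PAGE.
3. If it's intact, repeat the gel shift in fresh buffer with fresh DTT, titrating up to five or ten times your usual amount. If you get a nearly complete shift, use that concentration for a pilot protection assay, though not for affinities or final figures. Otherwise, bin it.
4. Confirm that the new prep shifts the probe before adding exonuclease. If it also fails, remake the binding buffer and check the RNA on a denaturing gel.

Flash-freeze the new protein in single-use aliquots with about 10% glycerol and store them at −80 °C. Keep its first binding curve as a benchmark, so you can spot any later decline.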